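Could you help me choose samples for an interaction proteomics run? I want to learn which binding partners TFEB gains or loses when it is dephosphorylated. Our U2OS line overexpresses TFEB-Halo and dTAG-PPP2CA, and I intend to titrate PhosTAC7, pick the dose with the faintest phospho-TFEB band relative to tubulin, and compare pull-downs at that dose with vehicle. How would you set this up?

A phospho-band reflects both how much protein is present and what fraction is phosphorylated. In your system, PhosTAC7 lowers TFEB-Halo dose-dependently without a dephosphorylation shift, so your rule could select the sample with the least bait, making partners seem to leave.

Rebuild the line with TFEB-dTAG and bromoTAG-PPP2CA, alongside an inactive H118Q phosphatase control. Give each vehicle or 100 nM BDPIC for two hours, and blot for phospho-TFEB and total TFEB. Submit the pull-downs once a shift or lower phospho-to-total ratio appears only with BDPIC and active enzyme.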